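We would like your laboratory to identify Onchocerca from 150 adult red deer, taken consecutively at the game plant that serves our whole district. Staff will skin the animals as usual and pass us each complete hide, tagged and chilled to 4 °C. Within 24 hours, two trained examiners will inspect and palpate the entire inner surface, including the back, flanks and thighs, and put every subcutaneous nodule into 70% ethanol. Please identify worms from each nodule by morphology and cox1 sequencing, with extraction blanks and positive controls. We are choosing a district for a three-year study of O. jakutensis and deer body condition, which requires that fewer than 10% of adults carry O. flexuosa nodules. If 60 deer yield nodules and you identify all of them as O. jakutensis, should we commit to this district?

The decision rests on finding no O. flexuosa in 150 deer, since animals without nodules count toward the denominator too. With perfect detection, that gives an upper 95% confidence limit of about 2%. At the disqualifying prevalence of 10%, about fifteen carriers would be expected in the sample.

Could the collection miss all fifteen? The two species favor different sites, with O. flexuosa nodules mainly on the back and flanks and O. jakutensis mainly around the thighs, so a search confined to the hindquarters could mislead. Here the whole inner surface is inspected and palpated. That covers every body region, but only one of the two surfaces that skinning exposes. Limited experimental evidence suggests that the other surface matters, although nothing in the description of these worms as subcutaneous would predict it. While O. jakutensis nodules come away with the hide, O. flexuosa nodules mostly remain in the fascia over the back muscles. All fifteen carriers could thus pass through the plant unnoticed, including any among the sixty deer with O. jakutensis.

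How often a hide reveals O. flexuosa is unknown and may vary with skinning technique, so the 2% limit cannot be used or rescued with a correction factor. The supportable report would be that O. jakutensis was confirmed in 60 of 150 adults, and that O. flexuosa was inadequately sampled and could still be common.

Committing on that result would be premature. The examiners need access to the same consecutive animals at skinning, before any trimming, so that they can search the back fascia and thighs of each carcass as well as its tagged hide. Worms from both surfaces should then be identified as planned, and only deer examined on both should count toward the 10% criterion.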